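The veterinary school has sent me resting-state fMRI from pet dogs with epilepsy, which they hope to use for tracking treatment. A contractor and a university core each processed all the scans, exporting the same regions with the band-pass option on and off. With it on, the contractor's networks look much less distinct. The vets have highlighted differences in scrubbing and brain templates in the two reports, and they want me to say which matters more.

I can't choose between those yet. "On" only tells me what somebody requested, and if one provider's filter never ran, I'd be crediting its effect to scrubbing or templates.

My first job is to compute max|on − off| for every dog from both providers. If I get zero, the switch did nothing, though both copies could be filtered or both unfiltered. To tell which, I'll plot spectra using the scan's repetition time and look for a steep fall past the stated upper cutoff. Missing slow power could just be drift removal.

Once I have series I know are unfiltered, I'll band-pass them all myself. Comparing each dog's provider gap in Fisher z before and after will tell me how much any mismatch explains.

I'd expect a missing filter to blur networks only slightly, although I have little to go on for dogs until I measure it. If within-network minus between-network correlation is near zero after matching, I'll check region order and alignment. Then I can request reruns that change scrubbing and template separately.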